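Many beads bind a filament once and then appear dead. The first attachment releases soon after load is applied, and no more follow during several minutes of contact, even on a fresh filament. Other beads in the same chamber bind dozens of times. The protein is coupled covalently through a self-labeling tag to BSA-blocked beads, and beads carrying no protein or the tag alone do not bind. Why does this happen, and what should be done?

Most likely, those beads carry one working molecule, which the first pull removes. Even with covalent coupling, protein can adsorb to the BSA and peel off under load, which neither of your controls tests. Alternatively, the pull irreversibly unfolds the protein or separates its subunits.

To distinguish these, incubate the full fusion protein with beads lacking only the ligand. If they still bind once, that points to adsorption, so block before coupling and wash afterward with 0.5 M salt and 0.05% Tween 20, if the protein tolerates it. If they never bind, suspect damage, and use lower forces and freshly gel-filtered protein.

Unless damage is responsible, count a bead as active only after at least two loaded events, raising the cutoff if ligand-free beads pass. At two events per minute, allow three minutes per bead. Report single-event beads separately and keep them in the total tested, but exclude their lifetimes, which anchor failure may shorten.

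The durable beads may carry several molecules, so dilute until about 10% of beads are active, and take lifetimes only from those that always release in one step.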